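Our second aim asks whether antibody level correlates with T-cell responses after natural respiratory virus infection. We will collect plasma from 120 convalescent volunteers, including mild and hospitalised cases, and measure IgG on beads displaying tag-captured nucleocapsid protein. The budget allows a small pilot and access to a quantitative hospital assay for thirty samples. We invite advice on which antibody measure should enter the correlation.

This aim depends on putting very different samples in the right order from their response curves. It is tempting to regard the level stretch of such curves as uninformative and use only the position of the slope. But levelling off shows merely that one sample has stopped responding to concentration. It does not show that all have stopped at the same signal, and if they have not, position omits part of the difference.

Your volunteers' plasmas may plateau orders of magnitude apart, a behaviour of this format that remains unexplained. Separately fitted EC50s would place the low curves too high in the order. A real association with T-cell responses could then disappear into a scrambled ranking.

I recommend a measure that keeps plateau height, since that height can reflect antibody level. Spend the pilot on thirty samples spanning weak to strong responses, with eight fourfold dilutions from 1/25 and empty beads in all wells. Inspect the curves without normalising them. Calculate background-subtracted area across a common log-dilution range, and the log ratio of antigen-bead to empty-bead signal at 1/100. Either can agree with a quantitative assay much better than EC50, but this has been shown in only one setting, so test both against the hospital values by Spearman correlation. If the single dilution does as well as area, adopt it for the full cohort.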